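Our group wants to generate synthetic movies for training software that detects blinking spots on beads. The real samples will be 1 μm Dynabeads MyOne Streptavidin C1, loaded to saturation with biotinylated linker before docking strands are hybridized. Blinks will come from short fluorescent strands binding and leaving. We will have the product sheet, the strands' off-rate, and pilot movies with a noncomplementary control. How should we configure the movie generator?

Most people would enter the product sheet's capacity. These beads, loaded this way, show around a thousand times fewer accessible sites, so the software would train on far too many blinks.

1. Cluster pilot localizations by bead and merge consecutive-frame detections, because one binding event spans several frames.
2. Subtract the control's count to remove background, leaving E events per bead.
3. Calculate E/(k_on × concentration × duration), with the DNA origami on-rate of 10⁶ M⁻¹ s⁻¹, to get a starting site number.
4. Simulate binding with your off-rate until the site number reproduces each bead's E. Unlike raw counting, this stays consistent across probe concentrations on these beads.
5. Give the generator those counts and that same on-rate, because the counts depend on it.

A new member asks, "Why are so many sites missing, and do we need to know before training?"

Crowding is one candidate and poor coupling is another, but neither has been demonstrated. Either way, the fitted counts reproduce the event frequency your camera sees, so build the training set from them.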